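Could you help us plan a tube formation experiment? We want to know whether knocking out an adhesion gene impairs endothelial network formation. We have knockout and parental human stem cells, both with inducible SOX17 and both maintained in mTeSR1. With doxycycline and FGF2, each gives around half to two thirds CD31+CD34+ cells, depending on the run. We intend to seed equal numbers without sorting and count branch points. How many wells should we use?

Improve the starting populations before choosing a well count. Equal cell numbers currently contain unequal numbers of endothelial cells, and extra wells cannot remove that bias. Give both lines the same adaptation to albumin-free E8, about three passages, before induction. This may raise purity to roughly nine tenths, which more FGF2 is unlikely to achieve. Only one embryonic line supports that estimate, so compare each genotype with its mTeSR1 counterpart under identical induction and harvest timing. Once CD31/CD34 fractions are high and similar, use pilot variability to set replication.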